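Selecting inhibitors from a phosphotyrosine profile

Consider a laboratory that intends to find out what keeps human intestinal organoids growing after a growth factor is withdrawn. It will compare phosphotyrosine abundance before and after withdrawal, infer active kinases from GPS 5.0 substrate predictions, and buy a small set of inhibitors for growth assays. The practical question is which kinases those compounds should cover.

The purchase depends on how well the predictions distinguish kinases. For human tyrosine kinases, GPS 5.0 substrate sets overlap more at the stringent 4% false-positive rate than at 15%. A stringent analysis alone may thus direct the entire budget at one of several equally plausible enzymes. Calculate enrichment at both rates, remembering that the looser one admits more false assignments, and compare the responding sites that support each leading kinase. Where the same sites support several, choose inhibitors that cover every member of that group.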